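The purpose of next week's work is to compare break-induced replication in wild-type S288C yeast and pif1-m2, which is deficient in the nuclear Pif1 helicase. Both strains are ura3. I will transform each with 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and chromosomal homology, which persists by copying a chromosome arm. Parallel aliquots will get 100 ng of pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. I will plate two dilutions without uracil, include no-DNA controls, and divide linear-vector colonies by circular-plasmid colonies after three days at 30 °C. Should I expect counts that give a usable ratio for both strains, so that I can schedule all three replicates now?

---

Lithium acetate transformation of S288C usually gives 100,000 to a million colonies per microgram of centromeric plasmid, so 100 ng of pRS416 should yield 10,000 to 100,000. If the linear vector is recovered at even a few percent of that rate, wild type gives several hundred to several thousand colonies. A further fivefold reduction in pif1-m2 leaves roughly sixty to six hundred. Counting errors would then be about 4 to 13%, small beside the expected difference, and two dilutions allow for the spread.

The denominator would fail if the mutant could not maintain the circle. However, pRS416 is only about 5 kb and is copied by ordinary origin-driven forks, whereas break-induced replication depends on Pif1 to move a migrating bubble over tens of kilobases or more. The pif1-m2 allele also preserves mitochondrial function, so the cells grow nearly normally. At two to three hours per doubling, three days allows at least 24 generations, enough for visible colonies. A twofold difference in DNA uptake would affect both aliquots and cancel.

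Loss of nuclear Pif1 raises new telomere addition at breaks, which might rescue the vector without copying an arm. The increase is large in relative terms but starts from a very rare event, and the product would be a tiny linear centromeric molecule that is poorly maintained. Together with the residual activity of this allele, that could soften the measured defect, but it would not deprive either strain of countable colonies.

Background from the host ura3 locus should be negligible. Reversion at no more than one in a hundred million cells gives about one colony per transformation at most, and the no-DNA plates would show it.

Yes, usable ratios are very likely for both strains, with the lower value expected in pif1-m2. All three replicates can be scheduled now as planned.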